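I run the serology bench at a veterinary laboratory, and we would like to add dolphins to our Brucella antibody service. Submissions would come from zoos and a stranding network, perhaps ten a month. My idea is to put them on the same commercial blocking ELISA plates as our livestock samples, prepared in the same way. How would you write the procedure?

Dolphin serum can read positive at livestock dilutions even when the animal is considered free of brucellosis. With INgezim Brucella Compac 2.0, expect this in about 25% of such zoo dolphins at 1:5 and about 7% at 1:10. Interference by nonspecific or cross-reactive serum components could be responsible, as could traces of real Brucella antibody, although the latter fits poorly with clean histories and no wild contact.

If that is your kit, give dolphins their own dilution of 1:20, made from 5 µL serum and 95 µL diluent. It eliminates those reactions and still detects culture-positive striped dolphins, while 1:40 can miss infection. Read optical densities at 450 nm and score 100 × [1 − (sample OD / negative control OD)] against the usual 40%. Mark the setting as interim on reports, since its detection rate is only approximately known.

If you stock another kit, first run about forty known-negative and several culture-positive dolphin sera in duplicate at your present dilution and at 1:20. Switch if 1:20 drops false positives and preserves the true ones.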